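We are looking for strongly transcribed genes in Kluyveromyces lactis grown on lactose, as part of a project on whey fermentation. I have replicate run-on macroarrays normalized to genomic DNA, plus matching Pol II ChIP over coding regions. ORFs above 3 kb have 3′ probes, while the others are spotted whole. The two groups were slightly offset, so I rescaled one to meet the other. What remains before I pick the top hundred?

Go back to the values from before that rescaling. Closing the offset leaves any smooth length bias untouched, and that could crowd your top hundred with short genes. Run-on signal can drop with length faster than polymerase occupancy does, despite DNA normalization. Your ChIP, which involves no run-on labeling, shows how much decline to keep.

Take log2 of both datasets and standardize them over their shared genes, recording the run-on mean m and standard deviation s. Split the genes at 3 kb. On each side, smooth each assay's z-scores against ORF length by lowess, using a 20% span and widening it if the fit is noisy.

Call the run-on curve minus the ChIP curve d(L). Each gene's corrected rate is then 2^[(run-on z − d(L)) × s + m]. Choose your hundred from these values.

The evidence is limited to one Saccharomyces platform and takes ChIP's trend as genuine. If your curves overlap, leave the data uncorrected. If you do correct, check that the boundary shows no extra step and, if possible, whether Spearman correlation with H3K36me3 improves.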